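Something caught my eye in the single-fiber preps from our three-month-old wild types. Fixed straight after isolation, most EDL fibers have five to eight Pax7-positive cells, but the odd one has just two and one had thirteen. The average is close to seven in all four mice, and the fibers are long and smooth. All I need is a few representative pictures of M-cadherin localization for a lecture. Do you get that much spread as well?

Yes, that much spread is normal. About seven Pax7-positive cells per fiber is right for a young adult mouse EDL, and chance alone will give you an occasional two or thirteen. With matching averages in four mice and long, smooth fibers, your preps sound healthy.

For the lecture, pick fibers with typical counts and take short confocal stacks at 60x or 63x. A cell seen in profile on the fiber's edge shows M-cadherin best, as a crescent on the side facing the fiber. Include Pax7 and DAPI so the audience can tell it from the myonuclei.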